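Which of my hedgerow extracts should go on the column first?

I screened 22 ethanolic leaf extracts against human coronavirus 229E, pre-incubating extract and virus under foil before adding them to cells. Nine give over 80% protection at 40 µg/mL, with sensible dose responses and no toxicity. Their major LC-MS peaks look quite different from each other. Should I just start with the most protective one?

Check the pheophorbide A first. This common chlorophyll breakdown product can inhibit enveloped viruses at tens of ng/mL, even under foil. At just 0.1% by mass, your wells would hold 40 ng/mL, so the major peaks may be irrelevant. Most good extracts contain it too, so the amount is what counts.

Measure it by HPLC at 650 nm against an authentic standard. Titrate the pure compound in three independent runs with your virus, cells and lighting, and fit P(c) = c^h / (EC50^h + c^h), where h is the slope. Then calculate excess = measured fractional protection − P(dose × pigment mass fraction).

Use the lowest strongly protective, non-toxic dose, diluting further if the prediction nears 100%. Among extracts above 80% protection, start with the largest excess that clears the uncertainty in both terms. Recheck after partitioning and fractionation, which concentrate the pigment.

Excess only means unexplained activity, and could be tannins. Experience also varies among labs, so see whether your curve shows any effect at your extracts' pigment levels.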